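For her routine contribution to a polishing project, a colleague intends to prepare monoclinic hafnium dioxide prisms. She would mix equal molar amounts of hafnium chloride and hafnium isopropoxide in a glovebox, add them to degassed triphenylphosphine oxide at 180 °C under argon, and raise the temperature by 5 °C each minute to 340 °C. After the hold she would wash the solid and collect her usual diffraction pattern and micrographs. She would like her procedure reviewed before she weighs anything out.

The procedure suits her goal. The point worth considering in this family of reactions is when the powder enters the flask, because that decides the product in trioctylphosphine oxide. In that solvent, a 5 °C/min climb from 180 to 340 °C yields monoclinic rods, while addition at 340 °C yields dots of about 4 nm. Those dots are tetragonal by diffraction, with cubic hard to dismiss, and their phase is checked with X-rays because high-resolution electron imaging can turn them monoclinic.

Her solvent, however, is triphenylphosphine oxide. The names are similar, but here the slow ramp gives monoclinic prisms, and adding the powder hot makes essentially no difference to their size or shape. Monoclinic prisms are exactly what the polishing project needs. Opening the flask at 340 °C would bring a sudden release of flammable, corrosive vapor with no improvement in the particles, and a second batch for comparison would serve no purpose.

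She should run the ramp in the hood as written, then wash and characterize the product as usual.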